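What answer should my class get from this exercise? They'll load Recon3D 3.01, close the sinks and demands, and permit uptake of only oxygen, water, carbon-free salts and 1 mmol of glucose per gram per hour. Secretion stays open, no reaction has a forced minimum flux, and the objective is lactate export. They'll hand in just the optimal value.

Different solvers can return different flux patterns, but that won't affect marking when only the optimum is reported. Shutting off a model's default sources can also strand products that it has no pathway to make. That does happen here: without its triglyceride sink, this release cannot obtain the Rtotal acyl placeholders in its phospholipids. Growth on lipid-free medium requires pooling real acyl-CoAs into Rtotal-CoA and connecting its three forms.

For that gap to change an answer, though, the objective or a constraint must require those lipids. Yours asks only for lactate and forces no biomass flux, and glycolysis uses no acyl placeholders.

Each six-carbon glucose gives two three-carbon lactates, and there is no other carbon input. Run the exercise as written, and expect 2 mmol of lactate per gram per hour.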